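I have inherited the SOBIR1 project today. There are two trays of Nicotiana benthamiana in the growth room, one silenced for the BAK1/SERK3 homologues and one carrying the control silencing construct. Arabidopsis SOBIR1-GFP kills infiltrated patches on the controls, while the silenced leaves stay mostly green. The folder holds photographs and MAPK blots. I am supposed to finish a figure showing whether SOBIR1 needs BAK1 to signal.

First I need to know whether those green leaves contain much receptor. Kinase-dead SOBIR1 accumulates better than active SOBIR1, which tempts me to assume they have plenty. But removing a partner differs from stopping catalysis, and BAK1 silencing can lower SOBIR1 protein. Shortage alone could explain these photographs.

I'll infiltrate with P19, harvest at about 40 hours, before collapse, and immunoprecipitate from equal total protein. A weaker band means the knockdown is confounded. It wouldn't prove destabilisation, since stunted plants might express transgenes poorly.

I also need unsilenced plants expressing SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative BAK1 D416N or C408Y. I'll start at OD600 0.5 each, with P19 at 1, and adjust until receptor levels match. After immunoprecipitation, I'll stain with Pro-Q Diamond and then Sypro Ruby, divide the first receptor signal by the second, and call the control 100%. Kinase-dead SOBIR1 will show background. If the variants give less death and a lower ratio than wild-type BAK1, I can argue for a signalling role.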